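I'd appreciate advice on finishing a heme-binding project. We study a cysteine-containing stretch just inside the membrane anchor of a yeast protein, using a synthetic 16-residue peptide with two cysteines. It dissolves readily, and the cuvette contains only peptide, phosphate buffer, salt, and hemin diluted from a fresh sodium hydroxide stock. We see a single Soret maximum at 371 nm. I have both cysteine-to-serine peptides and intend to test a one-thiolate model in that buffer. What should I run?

Your buffer is suitable, and the ordinary mutant comparison is the right next step. Ligands can be undercounted in detergent-solubilized membrane fragments, because the detergent may disrupt coordination while heme stays bound. Your peptide is synthetic and dissolved in plain aqueous buffer, so there is no detergent effect to investigate.

1. Record hemin alone at the same concentration and pH. This is your most important control, because free hemin absorbs in the same region as a one-thiolate complex.
2. Check that the cysteines are reduced, then titrate peptide into a fixed amount of hemin. Look for a spectral change that saturates.
3. Repeat with both serine variants on the same day. Compare the shapes of the curves, since losing a ligand need not abolish binding.
4. Add imidazole to a spare sample and to the hemin control. Peptide-dependent bands around 360 and 421 nm support a thiolate paired with a nitrogen donor.
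5. Verify the assignment by electron paramagnetic resonance.

If these agree, report one thiolate ligand for the peptide in solution. Coordination in the intact yeast protein remains a separate question.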